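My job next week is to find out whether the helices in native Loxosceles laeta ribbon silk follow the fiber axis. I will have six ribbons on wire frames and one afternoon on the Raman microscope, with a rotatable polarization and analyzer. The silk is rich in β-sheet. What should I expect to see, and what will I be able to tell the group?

Most people would start with the helical amide I peak at 1658 cm⁻¹ and call the helices random if it ignored polarization. I do expect it to be nearly unpolarized in this silk. But I also expect other helix-associated bands to be stronger along the ribbon, so stopping there would mislead me.

I therefore need the whole 1150–1750 cm⁻¹ window, with laser polarization and analyzer both lengthwise, then both crosswise. I'll tie peak positions, widths and shapes across each pair and work out P = (I∥ − I⊥)/(I∥ + I⊥) from the heights at 1658, 1266 and 1416 cm⁻¹. If adding, removing or broadening neighboring peaks changes the answer, I can't lean on it.

Could α- and 3₁-helices be canceling? Their calculated amide I anisotropies are nearly equal and opposite, so possibly. Yet aligned sheets, turns or side chains might simply be contributing to the other bands.

I'll say "no detectable alignment" only if all three sit near zero. If the expected mismatch holds across ribbons, I'll say "unresolved" and propose orientation-sensitive NMR or diffraction.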